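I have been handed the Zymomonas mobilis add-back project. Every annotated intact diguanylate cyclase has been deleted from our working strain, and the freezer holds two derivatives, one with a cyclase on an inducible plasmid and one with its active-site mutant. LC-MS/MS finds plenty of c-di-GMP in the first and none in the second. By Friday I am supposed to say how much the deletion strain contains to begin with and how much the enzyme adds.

A reading from cells making a dead cyclase includes whatever that protein does to them. It can drive even a near-wild-type pool below detection, so for now I can only say that the enzyme produces c-di-GMP and the baseline is undetermined.

I need the deletion strain with empty vector. I will grow it beside both derivatives and wild type with empty vector, matching inducer, antibiotic and growth phase. That new strain gives my baseline. Subtracting it from the active reading gives the net addition, and subtracting it from the mutant reading gives the dead protein's effect. Nondetects go in as upper bounds.

What if a pool remains? Our deletions skipped pseudogenes, and a catalytic domain beyond a premature stop can still be translated. I would express such candidates, tagged at both ends, against empty-vector and domain-deleted controls, then knock out the positives and compare with the parent.

The evidence for these effects comes from one strain, and other labs' results vary. I will check ours, including with a riboswitch reporter at several times.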